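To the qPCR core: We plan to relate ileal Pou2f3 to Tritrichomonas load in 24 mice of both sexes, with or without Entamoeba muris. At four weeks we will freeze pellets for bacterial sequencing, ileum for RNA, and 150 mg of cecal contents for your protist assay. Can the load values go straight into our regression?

Reply: Any such regression depends on whether the sample represents the resident population. Expelled material can disguise a shrinking one, probably by missing organisms that cling to mucus. Thus fecal Tritrichomonas copies can look normal in co-infected mice whose cecal load has dropped, making a weak tuft response resemble suppression.

That error needs a shed sample in the calculation, and yours has none. The pellets go elsewhere, and we will assay the compartment whose burden tracks tuft transcripts. Use the values as planned. We will return ribosomal DNA copies for each mouse, and you can fit Pou2f3 against load, group and sex, then see whether the groups share a line.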